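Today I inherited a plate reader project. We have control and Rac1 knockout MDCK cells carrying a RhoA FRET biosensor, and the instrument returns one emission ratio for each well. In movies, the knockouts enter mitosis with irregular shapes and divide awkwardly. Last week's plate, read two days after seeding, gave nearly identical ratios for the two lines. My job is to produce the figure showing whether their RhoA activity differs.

Although these cells are alive, the reader averages a well much as a lysate averages a dish. Most of the light comes from cells that are nowhere near mitosis. A substantial rise restricted to G2 could therefore leave the ratio almost unchanged.

I will divide each line among vehicle wells, wells held at G1/S by two rounds of 2 mM thymidine, and wells held in G2 by RO-3306, starting at roughly 9 µM for 16–20 hours. All must finish together, subconfluent and in the same serum. Cells without the sensor will provide backgrounds for each treatment.

The G2 wells should be read while still blocked. Washing and then letting the plate equilibrate could send the knockouts into mitosis ahead of the controls. Sister wells will let me check DNA content, cell death and phospho-histone H3.

My figure will compare the lines within each condition over at least three independent experiments. I cannot assume G2 is the affected phase in this line. If it is, I will test whether Y-27632 restores rounding in unsynchronized movies, because arrest itself might change signaling.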